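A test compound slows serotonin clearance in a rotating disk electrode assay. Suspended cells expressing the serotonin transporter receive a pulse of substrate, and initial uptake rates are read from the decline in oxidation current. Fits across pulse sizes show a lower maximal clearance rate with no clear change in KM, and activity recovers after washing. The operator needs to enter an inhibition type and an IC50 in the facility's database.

Titrate the compound against both small and large serotonin pulses before completing either field. Aim for KM/20, KM and 5 × KM, interleave the runs, and give each fresh cell aliquot identical preincubation. Use only the initial linear slope.

Calculate the small-pulse IC50 divided by the large-pulse IC50, with confidence limits. Expect roughly 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition, with mixed binding in between. If the electrode cannot resolve the smallest pulse, these benchmarks change. Fit your actual concentrations to 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). A saturated-state constant, Kiu, below the resting constant, Kic, means that potency grows with substrate.

The existing fits fall short because shallow, inhibited traces define KM too loosely to reveal a modest decrease. Large pulses leave more transporters facing inward, so a compound preferring that conformation may need only about a third of the concentration. Few compounds underpin this estimate. Until your titrations are done, enter "apparently noncompetitive", and record the pulse concentration beside every IC50.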